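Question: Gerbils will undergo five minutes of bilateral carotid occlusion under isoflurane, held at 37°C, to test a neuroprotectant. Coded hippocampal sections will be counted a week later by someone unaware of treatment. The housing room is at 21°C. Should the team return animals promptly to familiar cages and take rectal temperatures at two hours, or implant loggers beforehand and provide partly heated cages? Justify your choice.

Model answer: Biased counting is the obvious concern, but coding the sections deals with it.

The weak point is that temperature control ends while the injury is still developing. Whenever an external control is removed before the internal one is working, conditions can wander, and a single late reading may show only that they came back.

Here the gerbils could lose heat to the room and rewarm before the check. Since cooling spares neurons, a drug that deepened the dip would look directly protective. Even equal cooling in both groups would leave efficacy at normal temperature untested.

The second option is better. Rats maintained at 37°C under isoflurane can cool to roughly 34.5°C within about 45 minutes of waking at 21°C, even on vehicle, probably because heat regulation recovers slowly. Fever after ischemia depends on the model and cannot be presumed to cancel this. Gerbils may behave differently, so the team should pilot sham and ischemic animals, logging every five minutes for 24 hours. Cages should sit half over a 37°C mat, initially for six hours, with warming adjusted until individual traces show neither cooling nor overheating.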